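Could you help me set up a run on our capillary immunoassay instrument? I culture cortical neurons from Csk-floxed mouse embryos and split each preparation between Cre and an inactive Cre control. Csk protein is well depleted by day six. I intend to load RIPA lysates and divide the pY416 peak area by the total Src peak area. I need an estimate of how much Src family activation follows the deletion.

Change the sample preparation before you book the instrument. Csk works mainly at the plasma membrane, and neurons also hold Fyn in perinuclear compartments with little Csk. That unaffected kinase probably masks the local response, so even precise peak areas could show almost nothing. Dividing by total Src leaves the pools mixed. You need to isolate the kinase attached to surface proteins.

1. Handle each Cre culture alongside its control. Rock the living cells in PBS with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then wash twice with 50 mM glycine in PBS.
2. Replace RIPA with 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100, plus EDTA-free protease and phosphatase inhibitors. The kinases are recovered only through labeled partners, and SDS can break those contacts.
3. Keep the scraped cells on ice for an hour, sonicate, and spin at 5,000 × g for five minutes at 4°C. Save some supernatant as input.
4. Mix the remainder with streptavidin-Sepharose for an hour at 4°C. Wash well with 50 mM Tris, 150 mM NaCl and 2 M urea.
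5. Boil beads and inputs for five minutes in SDS sample buffer with 100 mM DTT. Remove the beads and dilute to your instrument's buffer tolerances.
6. Find the linear range by dilution, then measure both fractions in one run at fixed proportions.
7. Calculate R = pull-down pY416 area / input pY416 area. Test the paired values of R(Cre) / R(control) against one with a one-sample t test, and show both areas separately.

Check background with unlabeled cells, leakage with a cytosolic marker, and capture with streptavidin detection. Total Src and Fyn in the eluate will help separate phosphorylation from recruitment, though pY416 cannot tell the two kinases apart. Support for this approach is limited to shRNA and conventional blots, so use a pilot to confirm recovery and set your replicate number.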